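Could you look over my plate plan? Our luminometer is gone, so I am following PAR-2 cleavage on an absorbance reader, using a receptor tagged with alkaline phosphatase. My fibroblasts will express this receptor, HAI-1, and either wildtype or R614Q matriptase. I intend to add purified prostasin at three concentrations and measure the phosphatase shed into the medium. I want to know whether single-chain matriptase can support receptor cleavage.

Make one change first: have the fibroblasts express full-length, catalytically active prostasin with its anchoring signal intact. R614Q can support PAR-2 activation with that partner yet appear dead with soluble protein, possibly because the weakly active zymogen needs prostasin in the same membrane. Three flat doses would therefore not answer your question.

1. Cotransfect the prostasin plasmid with your other constructs, holding HAI-1 constant.
2. Pair wildtype, R614Q, catalytically dead S805A and no matriptase with each of active prostasin, inactive S238A prostasin and empty vector.
3. Wash at 48 hours and collect medium for four hours.
4. Strip the remaining tag with 10 nM trypsin for 20 minutes.
5. Divide released by stripped phosphatase activity and normalize to empty vector.

Expect R614Q to promote release only alongside active prostasin. Wildtype can act without prostasin in this assay, so its response cannot vouch for your stimulus.

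The false negative with soluble protein is known from HEK293 reporter assays. Keep a few purified-protein wells if you want to check it in fibroblasts.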